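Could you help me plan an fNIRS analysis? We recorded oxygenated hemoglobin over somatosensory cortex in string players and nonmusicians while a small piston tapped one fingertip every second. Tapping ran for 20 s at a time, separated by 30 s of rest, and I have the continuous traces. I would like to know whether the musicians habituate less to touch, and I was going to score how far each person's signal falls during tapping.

Measure the dip after tapping stops, and account for it before calling any fall habituation. Each tap's hemodynamic response can end in an undershoot. These add up, lowering the plateau while largely sparing the first peak, so musicians with shallower undershoots could seem to habituate less despite identical habituation.

Subtract the mean of the 4 s before onset, checking that the signal has recovered by then. For each person, average 4–6 s after onset (transient), 12–20 s (sustained) and 26–30 s (offset). These windows come from fMRI, so confirm them on your pooled trace. Compare the groups on all three and on sustained minus transient.

If offsets may differ, compare plateaus again in offset-matched subgroups, and also fit sustained ~ group + transient + offset. A gap that survives, with confidence intervals supporting comparable transients and offsets, makes different habituation more credible. One that vanishes leaves the question open, since adjustment can also remove real effects. Evidence for this approach is limited, so simulate your tapping train without habituation and see whether changing only the undershoot produces your gap.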